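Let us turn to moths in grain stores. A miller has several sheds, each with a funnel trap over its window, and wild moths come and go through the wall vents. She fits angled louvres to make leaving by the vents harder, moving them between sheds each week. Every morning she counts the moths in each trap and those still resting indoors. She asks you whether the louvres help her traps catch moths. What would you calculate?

Most of you would start with the percentage trapped. But hold the catch steady, halve the number resting indoors, and a half becomes two thirds without one extra capture. So compare trap counts and indoor counts separately, as louvred-to-open ratios with confidence intervals. If only the indoor count falls, report that, with reduced entry as a possible cause. Suggest that moths were redirected only if the catch rises and the total holds or grows. The evidence comes from mosquitoes and varies between laboratories, so check the pattern in her sheds.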